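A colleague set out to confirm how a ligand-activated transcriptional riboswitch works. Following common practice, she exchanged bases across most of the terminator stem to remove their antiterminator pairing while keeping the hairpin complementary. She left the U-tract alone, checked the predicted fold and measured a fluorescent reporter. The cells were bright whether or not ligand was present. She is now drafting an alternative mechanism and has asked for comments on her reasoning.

Test the mutant terminator without the aptamer, and rebuild the mutation one pair at a time, before revising the mechanism. Her reasoning assumes that a complementary hairpin still terminates. Yet flips can impair it with GC content and U-tract untouched, and four at the loop end may suffice. A switch meant to be stuck off then ends up stuck on. Why this happens is unsettled, and a favorable folding prediction does not exclude it.

She should first list the terminator pairs whose 5′ bases also belong to the antiterminator. From each end of that list, she should build a separate run of mutants carrying one flip, two flips, three and so on. Position matters as well as number, and large jumps could miss a window only two or three flips wide.

Next comes the essential control. The wild type, her original mutant and every new one each need a matching reporter from which the aptamer and the antiterminator's upstream strand have been removed. Breaking the U-tract instead would not reveal why her cells are bright.

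She should measure these alongside the intact switches, grown with and without ligand. Readthrough is (F − B)/(C − B), with F the fluorescence of the trimmed reporter, B the cellular background and C that of an equivalent reporter without a terminator. Usable mutants are those near wild-type readthrough, given the replicate noise and the span between the switch's on and off states.

A sound terminator in a switch that is always dim points to lost antitermination. A leaky terminator in a bright switch indicates hairpin damage and leaves her original model standing. A sound terminator in an always-bright switch suggests that upstream RNA has found another fold. She should rely on the least altered locked-off mutants and see whether both runs agree.

These flip counts come from a single terminator, and hers may tolerate or need more. If her controls reveal no window, she should change the antiterminator's upstream strand where the aptamer allows.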